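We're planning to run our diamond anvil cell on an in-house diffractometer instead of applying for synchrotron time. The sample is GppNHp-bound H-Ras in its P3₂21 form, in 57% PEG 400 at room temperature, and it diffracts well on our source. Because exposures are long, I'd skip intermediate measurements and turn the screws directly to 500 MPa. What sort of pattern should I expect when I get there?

Stop at about 200 MPa and leave the cell overnight before going higher. If you go directly, expect no spots, because these crystals lose diffraction on continuous compression past 300 MPa. Longer exposures won't fix that, and you could easily blame your source or decide the target was impossible.

With the pause, good diffraction is attainable at 500 MPa and above, though why it helps remains unknown. Your resolution will still depend on your crystal and instrument. Load a day early, take a check image after the night's hold, then climb and collect.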